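Measure a glmS knockdown against the untagged parent

In Plasmodium falciparum, inserting an HA-glmS cassette at a gene's 3′ end can raise expression before any glucosamine is added. At the pfut locus, RNA and protein more than double, so removing about two thirds of the protein still leaves roughly three quarters of the parental amount. The usual anti-HA comparison, with and without glucosamine, misses this because the parent has no tag. You could therefore mistake near-normal expression for strong depletion and wrongly conclude that parasites need little of the protein.

Include the parent from the start:

1. Grow the parent and tagged clones, each with and without 5 mM glucosamine.

2. Harvest after about 120 hours, checking that stages match, because tagged clones can cycle more slowly. Blot with an antibody against the native protein, normalising to tubulin. This reveals the baseline shift that anti-HA misses. Without such an antibody, efficiency-corrected RT-qPCR within the coding region is workable, although RNA is only a proxy for protein.

3. Report the baseline (untreated tagged divided by untreated parent), the fraction remaining (treated tagged divided by untreated tagged) and their product, which is the amount left relative to the parent.

4. Follow growth in all four conditions, confirming that glucosamine leaves the parent unaffected. Continue for three cycles, since glucosamine's effect on the tagged clones' cycle length can be absent in the first and evident by the third.

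Untreated pfut-tagged parasites grow slowly, and glucosamine improves their growth. The rescue is incomplete, so overexpression may not explain the whole defect.

The glmS sequence may raise expression by stabilising the RNA or increasing transcription, but this is not established. Alternatively, any insert at that site might disrupt native 3′ regulation. Comparing with the parent cannot distinguish these explanations, but it corrects your interpretation under either.

The rise is known for this cassette at pfut in 3D7 trophozoites. There are qualitative signs of shifts in other glmS lines, but their frequency, size and direction across loci, strains and stages are not established. Anti-HA alone suffices if you only need to show that the switch responds.

If untreated clones match the parent in expression and growth, and glucosamine does not affect the parent, use the usual within-line comparison. If they differ, interpret every result against the parent. If treated expression stays near the parental level, try stronger depletion or conditional deletion before judging whether the gene is needed.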